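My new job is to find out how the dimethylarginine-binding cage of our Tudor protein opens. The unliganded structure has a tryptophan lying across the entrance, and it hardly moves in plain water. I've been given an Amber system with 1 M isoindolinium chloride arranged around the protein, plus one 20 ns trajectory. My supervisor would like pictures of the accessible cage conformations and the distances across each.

My instinct says that positive probes will spread themselves out. But the Debye length here is only around 3 Å, and isoindolinium can stack in GAFF2/TIP3P. Simply extending the run might leave my tryptophan facing very little free probe. The evidence for this is slim and says nothing firm about real solutions, so I'll examine my own trajectory for persistent clusters and a strong ring-centre RDF peak at 3.5–6 Å.

If both show up, each benzene ring gets an uncharged central dummy. Only dummy pairs should feel U = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where ε = 0.0001 kcal/mol and Rmin = 12 Å, halved for the parameter file. That gives about 3.6 kcal/mol at 5 Å, comfortably above thermal energy. Its other Lennard-Jones pairs get zeroed so that it doesn't shove the tryptophan artificially.

Once the RDF has lost that peak and levels near one, I can collect replicas, trim the mixing time and cluster the cage side chains. I'll measure and view the rare clusters too, then repeat with unmodified acetonitrile.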